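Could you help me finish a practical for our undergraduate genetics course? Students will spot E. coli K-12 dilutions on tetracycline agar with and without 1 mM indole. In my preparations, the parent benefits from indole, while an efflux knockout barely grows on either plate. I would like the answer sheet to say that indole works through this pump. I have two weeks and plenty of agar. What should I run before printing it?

Most people would first lower the tetracycline for the knockout. Do that until both strains are similarly inhibited, but vary indole too. Losing a pump can change which indole concentration protects, so 1 mM could still miss a working response.

Give each strain ten plates: 0, 0.1, 0.25, 0.5 and 1 mM indole, each with and without its own tetracycline dose. Bag the concentrations separately to contain the vapour, and count at 24 hours. At each concentration, divide the tetracycline count by the antibiotic-free count, take log10, and subtract the corresponding value without indole. Note wherever indole itself hurts growth.

If nothing protects, try 0.05 mM, 2 mM if tolerated, and adjacent tetracycline doses. Regrow stray colonies on plain medium and retest them for stable resistance.

Pseudomonas efflux mutants can need less indole, but that evidence is qualitative and may not transfer to K-12, so look in both directions. If any dose reliably protects, tell students the pump is not strictly required. Print "required within the tested range" only if the curve stays flat and restoring the gene restores protection.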